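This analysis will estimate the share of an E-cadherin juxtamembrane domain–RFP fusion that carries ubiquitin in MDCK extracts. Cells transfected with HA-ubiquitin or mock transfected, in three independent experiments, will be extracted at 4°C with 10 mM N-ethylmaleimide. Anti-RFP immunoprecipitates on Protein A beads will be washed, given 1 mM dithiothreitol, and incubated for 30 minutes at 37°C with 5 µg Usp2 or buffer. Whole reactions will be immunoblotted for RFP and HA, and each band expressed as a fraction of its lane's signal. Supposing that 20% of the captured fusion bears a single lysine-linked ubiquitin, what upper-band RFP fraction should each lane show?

Let's put 100 fusion molecules on the beads. Twenty carry ubiquitin and run roughly 8 to 10 kDa higher. Each has one RFP, so the upper band starts with a fifth of the signal.

Could dithiothreitol and warmth remove it without Usp2? Thiols can release thioester-linked ubiquitin, but our lysine linkage is an isopeptide bond, which easily survives 1 mM dithiothreitol at 37°C. Nor will dithiothreitol revive cysteine deubiquitinases already alkylated by N-ethylmaleimide. Anything that merely falls off the beads still reaches the gel, because we load whole reactions.

Could N-ethylmaleimide also kill the Usp2? It would if it persisted, but washing should leave roughly micromolar amounts at most, which the dithiothreitol quenches. Five micrograms of enzyme should then be ample.

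Loading everything also puts antibody and Usp2 on the gel. Heavy chain near 50 kDa could add signal if our secondary recognises it. That depends on the detection reagents and is readily spotted with antibody-only beads, so it gives us no reason to predict a different share for the fusion.

We therefore expect an upper-band RFP fraction of about 0.20 with buffer and near zero with Usp2, with the lower band rising from 0.80 to about 1.00. That holds for both HA-ubiquitin and mock cells if each has the stated 20% modification, since the RFP blot also counts fusion bearing endogenous ubiquitin. The upper band should be HA-positive only in the HA-ubiquitin sample given buffer.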